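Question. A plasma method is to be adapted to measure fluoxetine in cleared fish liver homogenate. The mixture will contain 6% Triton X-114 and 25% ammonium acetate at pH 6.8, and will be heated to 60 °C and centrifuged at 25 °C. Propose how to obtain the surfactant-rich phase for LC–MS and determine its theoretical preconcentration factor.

Model answer. The factor rests on a volume, and a volume says nothing about composition. When a reading responds equally to wanted and unwanted material, the wanted part is overestimated. Ranking peptides by whole-transcript RNA counts has this weakness, since some transcripts, for reasons unknown, collect most of their reads outside the coding region.

Here the unwanted material would be aqueous liquid kept with the surfactant. The factor is sample volume divided by surfactant volume, so it would be understated, and a diluted, salty extract would reach the instrument.

With plasma, 20–30% ammonium acetate can hold the surfactant phase between two aqueous layers, and decanting removes the upper alone. Homogenate may behave differently, so first count the layers in a pilot tube and identify the viscous one. If it is sandwiched, decant, then slowly aspirate the bottom layer through a microsyringe. A second spin should show no further aqueous liquid. Now measure the phase, calculate the factor, and dilute with ethanol, allowing for that dilution in the report.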